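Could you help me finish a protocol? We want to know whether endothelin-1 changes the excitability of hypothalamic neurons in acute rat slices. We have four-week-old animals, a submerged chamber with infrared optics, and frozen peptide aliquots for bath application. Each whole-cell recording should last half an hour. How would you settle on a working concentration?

Start from the fact that the whole slice has to tolerate whatever you choose. If you simply look for the biggest response, you may select an exposure that incapacitates the preparation, then score that as inhibition. Plant biologists meet this when freshly dissected embryos die on a hormone synthesis inhibitor. Nobody knows why they die, but the absence of new embryos looks just like a developmental block.

In your slices I would watch the vasculature. In mouse amygdala, 1 nM endothelin-1 is enough to constrict vessels, make recordings unstable and wipe out action potentials, probably because the tissue moves. The evidence is thin, and your threshold may differ, but you couldn't attribute silence at nanomolar doses to neuronal receptors.

Find the vascular limit first and work beneath it. Prepare a 100 nM stock and add 25, 50 or 100 µL per 50 mL, giving 50, 100 or 200 pM. Give each dose a new slice, and image a large vessel beside your recording site. Use the highest that leaves vessel and tissue still and series resistance within 15% for your half hour. My starting guess is 200 pM, which partly reduces firing in amygdala. Your cells may respond differently, but don't enter the constricting range to enlarge the effect.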